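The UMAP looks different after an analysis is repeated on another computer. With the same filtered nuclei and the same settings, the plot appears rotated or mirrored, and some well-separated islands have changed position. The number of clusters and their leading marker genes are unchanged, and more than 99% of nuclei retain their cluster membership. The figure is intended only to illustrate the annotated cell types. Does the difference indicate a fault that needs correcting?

No, nothing needs correcting. A UMAP's orientation is arbitrary, and the positions of well-separated islands carry little meaning. Random initialization, package versions and numerical libraries can change the layout between computers, even with the same seed. Matching clusters, markers and more than 99% of memberships show that the result has reproduced.

Either plot is fine for illustrating the cell types. To keep the figure consistent through revisions, save its coordinates with the nucleus barcodes and plot from those, recording the seed and package versions for the methods.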